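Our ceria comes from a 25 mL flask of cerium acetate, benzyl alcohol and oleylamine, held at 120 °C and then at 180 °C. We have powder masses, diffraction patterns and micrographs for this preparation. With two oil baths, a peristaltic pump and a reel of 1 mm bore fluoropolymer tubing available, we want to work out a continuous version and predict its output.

The usual design pumps the mixture alone through heated coils, where the solids it forms block the bore. Output is feed rate times recovery, so the first requirement is that particles keep leaving.

An immiscible carrier, water, divides the feed into droplets. Both baths exceed water's boiling point but not the solvent's, so the carrier vaporizes while the droplets continue reacting. The expanding steam apparently sweeps them forward, although this mechanism is inferred. It follows that you should omit the back-pressure regulator and let the water boil.

Join 0.05 M dried acetate in 7:3 benzyl alcohol and oleylamine by volume (2 mL/min) with water (1.5 mL/min) at an unheated tee. Provide 3 m each for 120 °C, 180 °C and cooling. Secure the outlet in a vented receiver behind a hood shield.

The ceiling is then 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or about 17 mg/min of oxide. Washed powder is roughly one-fifth other material, so correct by thermogravimetry before calculating recovery. Expect uniform crystals of batch-like shape, about twice as wide.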